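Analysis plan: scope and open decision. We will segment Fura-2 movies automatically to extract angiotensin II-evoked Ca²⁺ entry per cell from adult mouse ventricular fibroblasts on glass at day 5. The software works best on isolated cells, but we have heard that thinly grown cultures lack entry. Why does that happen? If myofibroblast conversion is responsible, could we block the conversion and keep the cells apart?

Rationale. The cause is unknown. Sparse cultures express α-smooth muscle actin, release less Ca²⁺ and lack measurable entry, but their myofibroblast-like state has not been shown to cause the weak signaling. We therefore cannot count on blocking it.

Decision. Cells will grow above about 300 cells/mm². We will spot 10,000 pre-plated cells in 10 µL onto dry glass, within about 6 mm, and add medium after 1–2 hours of humidified incubation. The pipeline will exclude sparse margins, match fields by nuclear count and extract each trace from a small region around one nucleus.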